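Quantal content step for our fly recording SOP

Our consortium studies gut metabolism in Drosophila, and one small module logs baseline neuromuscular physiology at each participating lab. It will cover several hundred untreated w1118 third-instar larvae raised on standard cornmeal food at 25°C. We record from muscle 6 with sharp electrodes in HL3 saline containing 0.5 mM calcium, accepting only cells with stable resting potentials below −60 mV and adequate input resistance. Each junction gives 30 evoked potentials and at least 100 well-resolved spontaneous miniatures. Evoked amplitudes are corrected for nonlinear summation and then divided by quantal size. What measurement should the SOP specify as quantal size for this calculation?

The divisor has to represent the voltage that one vesicle contributes to the evoked response, so I need to ask whether spontaneous miniatures are a fair stand-in here. They could mislead if a mutation or treatment changed spontaneous and evoked release differently, or produced many multivesicular events. These are untreated w1118 larvae on standard food, though, and the consortium's interest in gut metabolism introduces no such manipulation.

Muscle 6 receives both Ib and Is inputs, whose quanta differ somewhat in size, and their shares of the miniatures need not match their shares of the evoked response. Electrical coupling to neighbouring muscle can also contribute small, slow events. Both make the ratio an estimate, but they are ordinary limits of this preparation and do not undermine a baseline log. Failure analysis would be no improvement, because failures are essentially absent at 0.5 mM calcium, and 30 responses are too few for a precise variance-based estimate.

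Losing small events in noise would inflate quantal size, but the miniatures are well resolved and the cells are screened for quality. With a coefficient of variation near 0.5, 100 events give a standard error of about 5 percent, which is adequate. Nonlinear summation is already handled for the evoked potentials and is negligible for events of around a millivolt.

That leaves the choice of statistic. Miniature amplitudes skew to the right, which makes the median tempting, but an evoked response is a sum of quanta, and its expected size is their number times their mean. The median would therefore inflate quantal content. I also want the divisor from the same cell, since input resistance scales both signals and largely cancels in the ratio.

I will specify quantal size as the arithmetic mean amplitude, from baseline to peak, of the 100 or more spontaneous miniatures recorded at the same junction. Each junction's mean corrected evoked amplitude is divided by that value. I am confident this standard measurement suits the module.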